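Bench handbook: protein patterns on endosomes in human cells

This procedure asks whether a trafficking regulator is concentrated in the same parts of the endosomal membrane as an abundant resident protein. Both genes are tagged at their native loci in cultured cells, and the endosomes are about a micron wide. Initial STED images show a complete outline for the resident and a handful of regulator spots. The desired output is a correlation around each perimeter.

1. Use the regulator's STED spots only to confirm location. So few detections give a largely random profile that weakens correlation.
2. Label the resident with Halo and image it by STED, because Halo normally marks more molecules than SNAP.
3. Image a regulator-GFP fusion confocally, so each spot contains more signal.
4. Correlate both intensities along the STED outline. The result describes confocal-scale patterns.
5. Check profile repeatability in your dimmest cells, because this choice rests on signal quality in yeast and may not transfer.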